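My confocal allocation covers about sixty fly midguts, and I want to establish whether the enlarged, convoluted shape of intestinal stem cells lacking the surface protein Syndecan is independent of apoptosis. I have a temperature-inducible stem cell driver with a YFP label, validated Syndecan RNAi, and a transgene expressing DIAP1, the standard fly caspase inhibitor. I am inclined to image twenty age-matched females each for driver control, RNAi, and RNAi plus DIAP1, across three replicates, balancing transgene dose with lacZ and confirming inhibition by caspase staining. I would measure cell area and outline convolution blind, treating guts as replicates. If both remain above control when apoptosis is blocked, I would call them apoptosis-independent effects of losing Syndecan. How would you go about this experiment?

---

Dying cells usually shrink and round up, so apoptosis is not an obvious cause of enlargement. However, blebbing can complicate an outline, and surviving stem cells can change shape when their neighbours die, so blocking caspases is a sensible test. Incomplete inhibition would undermine it, but the caspase staining checks that. A second transgene could also dilute the driver and weaken the RNAi, which the lacZ balancing covers.

What would it mean, then, if RNAi plus DIAP1 cells stayed larger and more convoluted than driver controls? Those groups differ in two ways, and attributing the difference to Syndecan assumes that DIAP1 leaves morphology alone. I can't assume that. Caspases have nonlethal roles in cytoskeletal remodelling and in midgut progenitor behaviour. Blocking them could also preserve differentiating daughters that would otherwise be removed, and those cells grow while potentially retaining YFP. DIAP1 might therefore suppress the original phenotype while producing large, irregular labelled cells of its own. The three groups would look just as they would under true independence, and blind scoring could not distinguish the explanations.

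Separating them requires DIAP1 without the RNAi, which costs some precision. Sixty guts across four groups gives fifteen each, increasing standard errors by the square root of twenty over fifteen, or about 15 percent. With guts as replicates, that still gives roughly 80 percent power for a pairwise difference slightly above one standard deviation. That should suffice for a conspicuous phenotype, although a modest partial rescue could remain unresolved.

I would image four groups of fifteen, five per replicate: driver control, DIAP1 alone, RNAi alone, and RNAi plus DIAP1, keeping your dose balancing, staining and blinding. I am unsure whether DIAP1 will alter shape, but confident that your conclusion depends on knowing. Call the effects apoptosis-independent if both measures in RNAi plus DIAP1 exceed those in DIAP1 alone, by margins comparable to the RNAi's effect over driver control.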